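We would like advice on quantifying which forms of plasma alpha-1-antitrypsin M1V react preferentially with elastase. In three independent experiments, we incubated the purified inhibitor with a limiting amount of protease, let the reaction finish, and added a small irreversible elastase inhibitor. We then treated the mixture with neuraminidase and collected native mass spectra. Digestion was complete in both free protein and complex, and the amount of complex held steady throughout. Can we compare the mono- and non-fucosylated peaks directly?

Yes, go ahead with the direct comparison. Neuraminidase causes trouble when it acts before the protease does. Core fucose appears to favor M1V complexes by way of the glycan's sialylated ends, so an inhibitor stripped beforehand loses that preference despite keeping its fucose.

Your elastase chose among molecules that still carried their sialic acids. The resulting serpin complexes are covalent, you stopped further reaction, and the complex survived digestion. Removing sialic acid afterward therefore simplified the readout without changing which molecules had been captured.

Match peaks that differ only by one fucose (146 Da), and integrate them consistently across charge states. For each glycoform, take R = complex intensity/free inhibitor intensity. Then calculate F = R(monofucosylated)/R(non-fucosylated) within each experiment, and report the mean with its uncertainty.

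An F clearly above one indicates preferential capture of the fucosylated plasma protein, averaged over the sialylation states that now share each peak. Describe it as relative complex formation at your protease dose, since it is not an equilibrium constant. You do not need to repeat the binding experiments.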